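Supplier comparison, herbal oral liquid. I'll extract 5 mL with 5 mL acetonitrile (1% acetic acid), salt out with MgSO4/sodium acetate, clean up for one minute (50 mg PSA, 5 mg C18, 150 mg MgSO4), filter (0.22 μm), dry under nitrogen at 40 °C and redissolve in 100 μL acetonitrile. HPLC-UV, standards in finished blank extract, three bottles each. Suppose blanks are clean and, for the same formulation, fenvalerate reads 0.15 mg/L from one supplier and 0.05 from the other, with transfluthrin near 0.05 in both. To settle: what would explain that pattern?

I'll start with what the standards miss. Made in finished blank extract, they share the samples' background but skip partitioning, sorbents, filtration and drying. Fenvalerate is very hydrophobic, so some could stay on the C18 or filter, making both readings low. Would that cancel between suppliers? To create this pattern, recovery would have to differ threefold, say 90% against 30%. With the same formulation, a buffered extraction and only 5 mg of C18 in acetonitrile, I see no plausible reason for so large a gap.

Can I lean on the matching transfluthrin? Only partly, because it isn't an internal standard added at a known level. It is also more volatile, so drying at 40 °C could lower both readings. Its agreement makes a gross volume error less likely without proving fenvalerate recovery, but its evaporation would not create a fenvalerate difference.

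What else differs from the blank? Each supplier has its own herb lots, so one might contain a UV-absorbing compound that elutes with fenvalerate. That compound would have to survive clean-up, match a late retention time and contribute twice the pesticide's own signal. Clean blanks and a shared, water-based formulation make that unlikely, although I would confirm identity by mass spectrometry before challenging a supplier.

My reading is that the first supplier's product really contains about three times as much fenvalerate in the lots tested. The likeliest source is the raw herbs, through heavier or later spraying, or processing that carries more residue through. Transfluthrin is mainly an indoor insecticide, so similar low levels could reflect storage or factory pest control, independent of field treatment. The measurements can't prove those origins, and the absolute concentrations are uncorrected for recovery, but the roughly threefold comparison should stand.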